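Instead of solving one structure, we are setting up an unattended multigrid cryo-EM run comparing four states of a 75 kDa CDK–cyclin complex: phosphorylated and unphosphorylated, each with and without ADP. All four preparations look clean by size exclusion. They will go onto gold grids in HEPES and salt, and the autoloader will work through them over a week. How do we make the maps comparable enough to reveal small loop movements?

Secure the viewing angles first. Such complexes can settle into one dominant orientation, producing smears that mimic or conceal loop shifts. Programming a tilt would only partly compensate.

Vitrify every state at 0.4 mg/mL with 200 µM of the 21-residue, lysine-rich cryo-EM peptide resembling cyclin B1's amino terminus. Make additive-free duplicates, because its benefit is not widely confirmed. Refine 500 or more movies per condition in 3D, compare angular coverage and directional resolution, and queue only well-covered, unstreaked grids. Rule out bound peptide before interpreting any extra density.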